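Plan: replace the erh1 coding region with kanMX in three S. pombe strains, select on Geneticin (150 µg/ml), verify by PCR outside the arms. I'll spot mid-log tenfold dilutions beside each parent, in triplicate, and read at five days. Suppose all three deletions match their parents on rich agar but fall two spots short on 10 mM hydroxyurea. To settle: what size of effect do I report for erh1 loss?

Two spots in a tenfold series correspond to about a hundredfold difference in the inoculum needed for comparable growth. Before assigning that to erh1, I would consider whether making the deletion caused something else. Transformation can introduce stray mutations, but three independent deletions would each have to acquire one giving the same hydroxyurea sensitivity, which is very unlikely. An effect of kanMX on a neighbouring gene would be shared by all three, so their agreement cannot exclude it. Still, you are replacing only the coding region and checking the integration, and the neighbour would have to be both substantially disturbed and needed for hydroxyurea tolerance. Nothing here points to that, and adding erh1 back would settle it formally.

The other question is what a missing spot means. Matching growth on rich agar argues against unequal loading or general sickness large enough to explain the gap. On hydroxyurea, however, cells that are dead and cells that grow too slowly to show by day five look alike. The tenfold steps also make the estimate coarse, easily uncertain by severalfold in either direction.

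I would report that deleting erh1 reduces growth on 10 mM hydroxyurea by roughly 100-fold, or two tenfold dilution steps, relative to the matched parent at five days in all three strains, with no detectable defect on rich agar. Describe it as a semiquantitative spot assay result, since a precise survival figure would need colony counts and a shift in inhibitory concentration would need a dose series.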